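A label can change the behaviour of whatever carries it. I met this twice in today's reading. A light-driven ion pump, tested in frog eggs, can lose its current when even a small tag is joined directly to its tail, so that a good pump looks dead.

In leaves, interacting proteins are located by giving each a fragment of a fluorescent protein. Swapping the fragments can make a whole compartment go dark, possibly because a targeting signal gets covered. Both experiments end up describing the modified molecule.

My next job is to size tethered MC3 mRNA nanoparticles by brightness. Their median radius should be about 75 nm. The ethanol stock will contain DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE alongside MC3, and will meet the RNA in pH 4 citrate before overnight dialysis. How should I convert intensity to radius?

I too would be trusting a modified molecule to go where the plain one goes. My carrier is a phospholipid, expected in the shell, though its label alters charge rather than covering a signal. If it goes inside, taking the square root of brightness will stretch a twofold radius difference to 2.8-fold.

In these particles, premixed Rhod-DOPE does scale with volume, probably because it is anionic and is captured with the RNA by cationic MC3 during acidic mixing. Cargo per rhodamine therefore barely varies with size. I'll start with the cube root, and check for a slope near 3 on a log plot of intensity against radius measured by scattering. A batch with labelled PEG-lipid, which reports area, should give 2.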